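Users of BioID tend to assume that the closer a protein is to their labelling enzyme, the more biotin it receives. Yet some proteins stay faint even when fused to the enzyme, possibly because few lysines are available to label.

Parasitologists may similarly expect any drug that harms Theileria to halt the cells whose growth it drives. Some lower the parasite load while those cells keep dividing, perhaps sustained by the remainder. Both readouts put a second hurdle between a real event and its detection.

Exercise

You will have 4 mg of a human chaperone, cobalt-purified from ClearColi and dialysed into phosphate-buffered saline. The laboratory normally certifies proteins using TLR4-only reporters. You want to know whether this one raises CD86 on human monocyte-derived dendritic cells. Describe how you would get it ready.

Solution

Certification sets contaminants a second hurdle, activating TLR4, comparable to accepting biotin or halting the host. ClearColi stimulants, probably TLR2-activating lipoproteins, can fail it and still raise CD86, making an inert chaperone look active.

They must therefore be reduced as well as measured, and polymyxin B resin helps even in TLR4-negative preparations. Save an untreated sample and check recovery on a small portion. Mix the rest, at 1 mg/ml, with 200 µl of washed resin per milligram for 8 hours at room temperature. Filter, remeasure and titrate both samples on THP-1 reporters with added TLR4, MD2 and CD14, since ordinary lipopeptide-sensitive cells can largely miss these contaminants. Aim for buffer-level signal at the working dose.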